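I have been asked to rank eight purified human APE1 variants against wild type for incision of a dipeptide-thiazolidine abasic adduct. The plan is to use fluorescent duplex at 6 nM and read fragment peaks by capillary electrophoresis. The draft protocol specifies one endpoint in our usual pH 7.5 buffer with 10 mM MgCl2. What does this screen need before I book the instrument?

My reference enzyme would look almost dead. Wild type barely cuts this adduct in that buffer even at micromolar levels, mainly because of the magnesium, and a capillary cannot detect product that never formed.

I will pair it with 30 mM HEPES-NaOH pH 6.8 and 0.1 mM MgCl2, allowing for carried-over EDTA. Both buffers get 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA, at 30°C. Wild type should level off around 10–20 nM, but variants may differ, so I will titrate each and then sample from 5 to 40 minutes at its plateau.

I will follow the adduct peak itself, since stray AP DNA yields the same 5′-labelled fragment. Controls will be no enzyme, enzyme with 10 mM EDTA, and AP and lesion-free duplexes.

Then I will check with a 3′ dye. If only the AP-sized fragment appears, I will look for reversal or contamination before scoring anything. If a distinct peptide-bearing fragment appears, I will rank the variants by their low-magnesium time courses.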